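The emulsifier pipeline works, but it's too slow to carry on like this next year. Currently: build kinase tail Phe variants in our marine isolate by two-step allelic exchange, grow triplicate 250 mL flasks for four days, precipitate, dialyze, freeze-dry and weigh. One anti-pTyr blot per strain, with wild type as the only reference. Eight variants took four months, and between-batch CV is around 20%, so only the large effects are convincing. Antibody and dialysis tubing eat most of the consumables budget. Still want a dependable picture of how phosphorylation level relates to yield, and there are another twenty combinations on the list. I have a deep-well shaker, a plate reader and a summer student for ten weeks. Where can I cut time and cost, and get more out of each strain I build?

Hold the twenty combinations, because Phe variants may not report phosphorylation level. Tail tyrosine hydroxyls can bind neighboring subunits, so Phe may imitate phosphorylation by breaking that contact. First build three strains with intact tails: an inactive kinase (Walker A Lys-to-Ala), a phosphatase deletion and the double. Higher yield from the inactive kinase and lower from the deletion indicates that phosphorylation inhibits production, and the reverse indicates stimulation.

Also replace flasks and weighing with a plate assay, validated on your existing eight variants.

1. Grow 2 to 3 mL cultures in 24-well deep-well plates, with four replicates and wild type on every plate. Randomize positions, check evaporation, and express yield per biomass relative to wild type.
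2. Precipitate 200 microliters of supernatant with three volumes of ethanol, wash, redissolve and reprecipitate, then assay by phenol-sulfuric acid. Include medium blanks, since sea salts and sugars carry over. Check emulsifying activity too, as it may not track mass.
3. Make one kinase deletion and introduce synthesized variants on a low-copy plasmid or at one integration site. Confirm that wild type rescues first, and otherwise run allelic exchanges in parallel.
4. Add a titratable phosphatase to the phosphatase deletion to vary phosphorylation within one strain. Use Phe combinations afterward to map residues, treating them as unphosphorylated mimics only if they match the inactive kinase.
5. Blot lysates from the assayed cultures together, with a dilution series of the phosphatase deletion and the double mutant to confirm kinase inactivation. Normalize to kinase abundance, since anti-pTyr signal alone is only semiquantitative. With a tagged kinase, Phos-tag gels may replace most of that antibody.

Give the student two weeks for validation, six for screening in three independent runs, and two for confirming the best few in flasks. Start the cloning before they arrive.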